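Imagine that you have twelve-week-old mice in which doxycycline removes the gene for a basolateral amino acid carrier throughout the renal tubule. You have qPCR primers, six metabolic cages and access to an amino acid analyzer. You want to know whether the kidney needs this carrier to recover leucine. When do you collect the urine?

Plan on week five, with a doxycycline booster at week four. Tubule cells can keep a stable carrier long after its message vanishes, so at two weeks your qPCR may look excellent while most of the cortical protein remains. Blot cortex separately, because medulla can clear sooner, and aim for about 90% loss against controls. For the final week, feed half of each genotype 40% casein and half an isocaloric 18% diet, since spare capacity can hide a leak on ordinary food. The timing comes from just one transporter, so confirm yours with pilot blots.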